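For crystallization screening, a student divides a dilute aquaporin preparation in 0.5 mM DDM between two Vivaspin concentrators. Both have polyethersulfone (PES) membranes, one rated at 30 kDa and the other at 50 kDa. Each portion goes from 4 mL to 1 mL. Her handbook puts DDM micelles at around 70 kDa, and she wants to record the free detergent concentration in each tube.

**Does the micelle mass mean both reach 2 mM?**

No. Retention depends on the device and starting concentration, and comparing mass with cutoff does not predict it.

**What should she calculate instead?**

She should use final = initial × [1 + cf × (n − 1)], where n is the fold concentration. For dilute DDM, the empirical factor cf is roughly 0.6 on 30 kDa PES and zero on 50 kDa PES, giving about 1.4 and 0.5 mM.

**How can she confirm these lightly replicated factors?**

She can spin buffer identically and assay the feed, retentate and filtrate.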